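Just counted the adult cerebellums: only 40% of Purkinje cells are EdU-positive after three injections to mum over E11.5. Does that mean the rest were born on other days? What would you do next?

Not necessarily, and 40% is a plausible result. Purkinje cells are born over roughly E10.5 to E13.5, so many will have been born on other days. But each injection only labels cells in S phase for an hour or two, so you can miss some between doses, and further divisions dilute the label.

I'd first recheck your sections, counting only calbindin-positive cells with the nucleus fully in view and scoring strong and weak EdU separately. Their large nuclei can look faint or speckled. Compare vermis and hemispheres too, because birthdate varies between mediolateral zones.

Then run the same schedule at E10.5, E12.5 and E13.5, ideally with three litters each and a short mating window. If you add injections to close the gaps, first follow a pilot litter through nursing at each age, since four-hourly dosing can cause stillbirth or abandonment and tolerance seems to vary by day. Report the fraction labelled at each age, without expecting the values to sum to 100%.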